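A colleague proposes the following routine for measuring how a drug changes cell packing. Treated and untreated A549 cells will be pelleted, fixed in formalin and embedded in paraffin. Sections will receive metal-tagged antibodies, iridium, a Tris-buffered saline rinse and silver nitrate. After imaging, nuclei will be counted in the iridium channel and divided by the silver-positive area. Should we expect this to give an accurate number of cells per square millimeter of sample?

The detail that stands out is silver nitrate going onto a section already stained with iridium. In paraffin-embedded epithelial pellets, that sequence, with a Tris-buffered saline (TBS) wash and 10 µM silver, creates flakes containing both metals. Expect the density to be unreliable. Flakes can be counted as sample area and, because they also carry iridium, might be counted as nuclei. There is no reason to assume that these errors cancel.

I recommend deleting the silver step. Build the area mask from well-stained cytoplasmic and membrane antibodies by scaling each channel's 0.5th to 99.5th percentiles to 0–1 and averaging. Since area is the denominator, verify that this composite covers both treated and untreated pellets. Count nuclei with iridium as planned.

If the silver area is essential, it first needs adjacent controls: iridium alone, silver alone after TBS, and the pair separated by either TBS or thorough water washes. Judge these on overlays of the two metals, since agreement with histone H3 persists despite flakes.

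I would approve the routine with the antibody composite as its area measurement.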